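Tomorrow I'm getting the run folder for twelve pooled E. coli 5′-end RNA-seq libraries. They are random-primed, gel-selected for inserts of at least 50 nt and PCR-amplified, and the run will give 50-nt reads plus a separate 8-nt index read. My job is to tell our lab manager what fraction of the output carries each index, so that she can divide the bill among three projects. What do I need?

With libraries like these, short inserts can get past the gel, and their reads run into the 3′ adapter. That costs counts when the reads have to match the genome along their whole length. But I'm only tallying indexes, which are sequenced separately, and nothing in this job gets aligned. A cluster belongs to its library however long its insert is. I'll demultiplex as usual, divide each library's count by the total assigned to all twelve, add up the fractions by project, and send her the table.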